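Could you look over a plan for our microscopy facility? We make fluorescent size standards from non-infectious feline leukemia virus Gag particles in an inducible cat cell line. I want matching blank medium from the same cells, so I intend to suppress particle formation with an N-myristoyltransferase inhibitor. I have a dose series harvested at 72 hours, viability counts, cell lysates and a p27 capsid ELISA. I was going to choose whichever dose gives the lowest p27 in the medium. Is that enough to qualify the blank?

Qualify the blank by its pelletable Gag. Your ELISA detects free capsid antigen as well as particles. With HIV-1 Gag, inhibiting myristoylation can increase antigen in the medium severalfold while particles become undetectable, apparently through soluble release. If your Gag behaves similarly, choosing the lowest p27 could select the medium richest in particles. I cannot promise that it does, so compare both readouts.

1. Keep only doses that preserve viability and reduce labeling with a clickable myristate analog.
2. Clear each medium at 3,000 g for 10 minutes, and set some aside for total p27.
3. Pellet the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions for Gag.
4. Calculate treated divided by vehicle for total, pelleted and cellular Gag.
5. Verify an empty pellet by spiking treated medium with vehicle medium before spinning. The band should return.

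Choose a dose with no detectable pelleted Gag, even if its p27 is high. Assay the layer above the cushion too, since soluble fluorescent Gag could add background.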